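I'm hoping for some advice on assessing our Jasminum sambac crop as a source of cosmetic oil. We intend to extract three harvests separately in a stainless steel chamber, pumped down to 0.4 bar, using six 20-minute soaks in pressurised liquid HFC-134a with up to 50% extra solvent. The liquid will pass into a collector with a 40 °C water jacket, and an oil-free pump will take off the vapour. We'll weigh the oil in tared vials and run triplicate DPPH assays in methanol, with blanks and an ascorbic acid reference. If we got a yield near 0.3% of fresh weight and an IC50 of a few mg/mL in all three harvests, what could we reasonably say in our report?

I'll picture the flowers first. After picking they keep respiring, making scent and losing water, so their stage of opening and the wait before loading determine what is available. The brief pump-down removes some air and a little fragrance. Liquid HFC-134a then dissolves the aroma compounds over two hours, leaving most polar phenolics behind. In the collector, those compounds experience mild warmth and little oxygen, and the lightest partly leave with the vapour. I'd expect modest top-note losses, with the main constituents, such as benzyl acetate and linalool, arriving intact.

Would the solvent stay with them? It boils at about −26 °C and has a vapour pressure near 10 bar at 40 °C, so it escapes readily under pumping. I'd estimate a few percent of the oil's mass at worst, and probably far less. Even 5% would only turn 0.30% into 0.285%, and it doesn't scavenge DPPH. That cannot change your reading.

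Water from the petals could also travel across, since the solvent dissolves roughly 0.1%. Some leaves again with the vapour, and enough to inflate the yield seriously should appear as droplets or cloudiness. I'd separate any before weighing.

Once in methanol, the oil's esters and terpene alcohols have little ability to reduce DPPH. An IC50 of a few mg/mL is therefore what I'd expect from an intact fragrance extract, with no need to invoke degradation.

You could reasonably report that this process gave about 3 g of extract per kilogram of fresh flowers, consistently over three harvests, with measurable but weak DPPH scavenging. That is roughly a thousand times less potent than ascorbic acid typically is, though you should quote your own ratio. I'd call it an HFC-134a extract and present it as a candidate fragrance ingredient. Cosmetic suitability would still need composition, allergen, residual solvent and stability data, and the DPPH result would not support a skin antioxidant claim.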